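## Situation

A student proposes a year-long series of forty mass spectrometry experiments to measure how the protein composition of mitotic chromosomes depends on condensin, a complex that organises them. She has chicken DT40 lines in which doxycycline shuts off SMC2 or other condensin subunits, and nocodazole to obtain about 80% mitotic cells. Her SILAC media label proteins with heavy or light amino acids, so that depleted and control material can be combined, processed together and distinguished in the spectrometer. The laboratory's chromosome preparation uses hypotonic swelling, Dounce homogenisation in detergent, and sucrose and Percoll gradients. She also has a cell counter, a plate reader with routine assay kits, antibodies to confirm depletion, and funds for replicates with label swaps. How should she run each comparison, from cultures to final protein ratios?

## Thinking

The main choice is when to combine heavy and light material. Mixing equal numbers of cells before lysis is attractive because both populations then share every preparative loss. That works only if each protein's label continues to identify the chromosomes on which it started.

Homogenisation in detergent, however, puts both sets of chromosomes into one pool of soluble protein, and they stay together through lengthy gradients. Core histones largely remain in place, but many other chromosomal proteins are known to bind reversibly. A protein lost from depleted chromosomes is still present in those cells' cytoplasm, so it can exchange onto control chromosomes in the shared lysate. Its ratio then drifts towards one, and a real dependence looks like none. Cold buffers would slow this without necessarily stopping it. Label swaps would reproduce the error, and the depleted subunit would still look convincingly absent because little of it exists to exchange.

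Separate preparation has its own cost, since yield and purity will vary between gradients. Replicates can estimate that noise, whereas they cannot remove exchange. Condensin-depleted chromosomes may also be more fragile and recovered less efficiently, but early mixing would not cure that. It argues for matching recovered chromosomes instead of starting cells. Total protein is a poor measure for this because it includes contaminants and the very changes being sought, while DNA measures chromosome quantity directly.

Nocodazole alters kinetochore composition, but does so in both arms. Doxycycline can affect mitochondria, but is unlikely to mimic selective chromosomal losses at ordinary doses. Exchange remains the most credible threat to the whole series, although its extent will differ among proteins.

She should therefore label the cultures, deplete one, confirm depletion, and arrest both to comparable mitotic indices. She should purify their chromosomes separately, side by side, measure DNA with a fluorescent plate assay, and combine equal DNA amounts only in denaturing buffer. Digestion and spectrometry then proceed jointly, with ratios normalised to core histones and averaged across the planned label swaps.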